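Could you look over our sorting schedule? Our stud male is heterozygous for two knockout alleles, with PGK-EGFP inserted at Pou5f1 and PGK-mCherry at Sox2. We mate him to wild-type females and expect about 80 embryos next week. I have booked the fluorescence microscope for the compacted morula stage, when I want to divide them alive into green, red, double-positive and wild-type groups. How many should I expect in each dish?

Expect roughly 40 green and 40 dark morulae, with about half of each dish secretly carrying the Sox2 allele. Four groups of 20 would require both reporters to be visible already. Although PGK is called constitutive, its onset can follow strong zygotic expression of the host gene, around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2.

For each colour, the visible fraction is p = t × d, where t is transmission probability and d is the fraction of carriers detectable. In morulae, green gives about 0.5 × 1 and red about 0.5 × 0.

Keep your booking for green, culture both groups separately, and book a second session for red at about embryonic day 4.5. Only then should you approach 20 per class.

These timings are qualitative, and fluorophore brightness and maturation may contribute. Follow some embryos individually beside wild-type controls, then genotype them to confirm clean separation. Each colour should eventually mark about half the embryos. A clear shortfall suggests that your wild-type dish still contains carriers.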